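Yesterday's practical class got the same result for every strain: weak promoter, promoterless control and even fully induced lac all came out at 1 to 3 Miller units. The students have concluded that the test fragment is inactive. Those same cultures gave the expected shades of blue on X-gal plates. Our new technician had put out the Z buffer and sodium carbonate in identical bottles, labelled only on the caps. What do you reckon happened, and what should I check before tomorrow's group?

My bet is that the caps got swapped and the students added sodium carbonate in place of Z buffer. Carbonate stops the assay by taking the pH to about 11, so the enzyme would have been inactive before the ONPG went in. Fully induced lac should give around a thousand units or more, and the plates show that the cultures can make active enzyme.

Put a drop from each bottle on pH paper, including any bench aliquots. Z buffer should be pH 7 and 1 M carbonate between 11 and 12. Check the ONPG too, in case it was dissolved in the wrong one. Correct readings won't entirely clear the bottles, since caps can get swapped back, and yesterday's finished tubes will be alkaline whichever order things went in.

Then run the induced culture today with yesterday's reagents alongside fresh ones. It should turn yellow within a few minutes. If replacing only the Z buffer rescues it, you've found the culprit. Otherwise, try fresh ONPG at 4 mg/ml, then check permeabilisation, using two drops of chloroform and one of 0.1% SDS per ml with ten seconds of vortexing. If the students' tubes actually did turn yellow, check that they read at 420 nm and used minutes, millilitres and the factor of 1,000 in the calculation.

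For tomorrow, make fresh Z buffer, adding 2.7 ml of mercaptoethanol per litre on the day. Label the bottle bodies, use visibly different containers and hand out the carbonate only once the reactions are running. Have each group see its positive control turn yellow before starting the rest.

Do tell yesterday's students that their conclusion doesn't follow. When the positive control fails, the assay says nothing about the test fragment, and if it was bluer than the promoterless control on X-gal, their best evidence is that it's active.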